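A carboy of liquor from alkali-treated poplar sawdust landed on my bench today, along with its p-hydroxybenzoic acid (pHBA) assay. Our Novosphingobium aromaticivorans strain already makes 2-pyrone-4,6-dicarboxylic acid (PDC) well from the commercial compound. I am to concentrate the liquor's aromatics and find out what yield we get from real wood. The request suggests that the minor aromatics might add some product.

A rushed yield figure could blame the wood for inhibition introduced by my workup. If I extracted at pH 2 and neutralized the evaporated oil, I might add four ammonium ions for every pHBA, presumably to satisfy other acids. At 45 mM substrate, that means 180 mM ammonium before pH control, when trouble begins around 100 mM. I cannot expect minor aromatics to repay that loss.

I will set the liquor to pH 5.5, where stronger acids should stay behind, and shake it twice with its own volume of ethyl acetate. Then I will draw the pHBA back into successive portions of plain water, assaying them to confirm recovery. That water gets reduced to about 75 mM pHBA.

The deciding number comes at neutralization, when I divide moles of ammonium hydroxide added by moles of pHBA. Near one, I proceed. Well above one, I clean up again or dilute.

I will make the feed 45 mM in pHBA and 50 mM in glucose, dose to stay under 20 mM pHBA, and log further base. This workup has had little replication, so I will watch for leftover substrate and protocatechuate.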